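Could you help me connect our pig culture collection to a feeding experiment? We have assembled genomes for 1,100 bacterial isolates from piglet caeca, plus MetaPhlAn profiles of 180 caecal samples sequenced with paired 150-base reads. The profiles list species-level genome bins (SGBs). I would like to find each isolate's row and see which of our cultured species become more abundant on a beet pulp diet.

The essential job is to learn what MetaPhlAn calls your isolates. It detects marker genes, so its answer can differ from the nearest SGB by average nucleotide identity (ANI), even within one database release. Whole bins can be affected, leaving you with false zeros or another organism's response to beet pulp.

1. Run FastANI against the SGB centroids from your profiles' release, substituting a representative where there is no centroid.

2. Provisionally take the best hit exceeding 94% ANI and 30% aligned fraction, meaning matched fragments divided by total query fragments.

3. Select all failures and a random few isolates from every bin, however strong its matches. Three to five is a reasonable but untested start.

4. Simulate paired 150-base reads from each selected genome separately at tenfold coverage, for example with ART's HiSeq 2500 model.

5. Profile them with the version, database and settings used for the caecal samples. Expect one dominant SGB. Several substantial hits suggest contamination or ambiguous markers.

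6. Cross-tabulate the two labels and keep agreements. If all tested members of a bin receive the same alternative, relabel that entire bin. If they split, profile every member and decide individually.

7. Give ANI failures their MetaPhlAn label, dropping only genomes that neither method assigns.

8. Save both labels and your decision, then join on the identifier exactly as printed, including any group suffix.

Afterwards, revisit species you cultured often but never see in the piglets' profiles. If their own simulated reads go undetected, their abundance is unknown and should not be entered as zero.

The cutoffs are working values from human gut bacteria, and no general mismatch rate is established, so use your cross-tabulation to measure it in pigs. Relabelling makes your tables compatible without settling which taxonomy is right.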